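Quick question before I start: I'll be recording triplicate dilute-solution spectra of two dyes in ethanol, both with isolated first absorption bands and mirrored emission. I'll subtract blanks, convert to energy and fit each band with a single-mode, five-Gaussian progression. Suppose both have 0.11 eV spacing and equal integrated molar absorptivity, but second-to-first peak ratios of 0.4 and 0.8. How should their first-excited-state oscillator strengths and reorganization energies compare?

In a single-mode Franck-Condon progression, the electronic transition sets the total band area, while the displacement between the ground and excited geometries sets how that area is shared among the peaks. The weights follow a Poisson distribution, so the second-to-first ratio is the Huang-Rhys factor, S. The reorganization energy is S times the vibrational spacing, and the oscillator strength is proportional to molar absorptivity integrated over energy.

This assumes that each band belongs to one electronic state, so I'd ask whether a higher state could be lifting the second peak to 0.8. It would have to lie about 0.11 eV above the first and carry substantial intensity. It would also appear only in absorption, since emission comes from the lowest excited state, and that would spoil the mirror symmetry. Your bands are isolated and your emission is mirrored, so the structure can be taken as vibrational. Five peaks cover more than 99% of either progression.

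The two dyes should therefore have equal oscillator strengths, with reorganization energies differing by a factor of two. The first gives 0.4 × 0.11 eV, or about 0.044 eV, and the second gives 0.8 × 0.11 eV, or about 0.088 eV. The second dye spreads the same total absorption further along its progression, leaving about 45% in the 0-0 peak, compared with about 67% for the first.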